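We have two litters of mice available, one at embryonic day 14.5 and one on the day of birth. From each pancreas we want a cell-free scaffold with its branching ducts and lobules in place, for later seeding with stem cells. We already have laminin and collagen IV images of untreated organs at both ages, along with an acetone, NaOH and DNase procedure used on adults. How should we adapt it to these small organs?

Begin with what a scaffold image records, which is the shape the matrix can hold alone. Mature matrix largely supports itself, whereas immature matrix probably relies on the cells inside it. Removing them leaves a dense mass with broken basement membranes, although collagen and laminin remain. Even brief, dilute NaOH takes that support away, so gentler extraction is insufficient.

It follows that the matrix needs reinforcing before any solvent, detergent or hypotonic lysis. The reinforcement must also leave cell contents removable, which excludes aldehydes. The water-soluble carbodiimide EDC fits because it links carboxyl groups to amines and is thought to remain outside intact cells. Its chemistry in turn excludes Tris and EDTA, which would compete. Finally, exposure must be short, since cell-surface proteins could become tied to the matrix.

These constraints give the procedure. Keep the tissue agitated, and rinse well in ultrapure water after each of steps 1 to 4.

1. Place newly dissected organs in fresh 5 mM EDC hydrochloride (0.96 mg/mL) in 0.1 M MES, pH 4.7, for 5 minutes at room temperature.
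2. Extract in acetone, changed halfway, for 30 minutes (embryos) or 2 hours (newborns).
3. Clear in 10 mM NaOH, stopping at full transparency, after about 8 or 20 minutes respectively.
4. Apply about 500 U of DNase I at 37°C for 30 minutes or 2 hours respectively.
5. Wash for three days in PBS with penicillin and streptomycin, then give 4 hours in medium.

The reasoning predicts open acini and ducts outlined by continuous laminin and collagen IV. Support comes from qualitative imaging, so compare sections and whole mounts with native organs and scaffolds made without EDC. Check that nuclei, cytoplasm and E-cadherin are gone. Expect to lose most sulfated glycosaminoglycans regardless. Embryonic stem cells can survive on the product for six days, but mostly stay outside when seeded on top.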